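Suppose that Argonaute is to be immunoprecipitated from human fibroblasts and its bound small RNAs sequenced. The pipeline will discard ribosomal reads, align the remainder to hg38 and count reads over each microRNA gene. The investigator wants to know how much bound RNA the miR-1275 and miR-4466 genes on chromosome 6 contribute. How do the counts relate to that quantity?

A read records a sequence, and identical sequences from different loci look alike. Both microRNAs also match transcribed ribosomal DNA. Before filtering, therefore,

N = A + R + F,

where N counts matching reads, A is mature RNA from the annotated gene, R is mature RNA from elsewhere, and F is other fragments. One total cannot determine three terms. Using hg38, which lacks most ribosomal repeats, can credit everything to A, while an rRNA filter can discard genuine microRNA.

So search a complete assembly for candidates, and realign with that filter off and multimappers retained. Only reads extending past the shared sequence distinguish loci, and even they do not demonstrate maturation. R could be zero.

Deleting every annotated copy sets A to zero, leaving R + F. For miR-1275 in MCF-7 cells, that deletion leaves no RT-qPCR signal. Evidence is inconsistent across laboratories, so measure mature RNA in parental fibroblasts and two sequence-confirmed clones, with a spike-in and blank.

A remainder names no source and calls for small RNA sequencing to examine fragment lengths. If clear parental signal falls to the blank, credit the annotated gene as the main source.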